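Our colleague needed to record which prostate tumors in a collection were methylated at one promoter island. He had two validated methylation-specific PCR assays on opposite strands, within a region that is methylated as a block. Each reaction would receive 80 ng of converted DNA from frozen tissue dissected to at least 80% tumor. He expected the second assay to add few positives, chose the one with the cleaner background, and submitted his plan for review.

A hasty forecast that treated these assays as independent would promise extra positive tumors that are not there. If each assay detected half the collection, independence would predict three quarters for the pair, whereas the sensible expectation here is still about half.

A forecast near independence belongs to scarce, fragmented DNA, such as a few nanograms from urine. There, only a handful of tumor molecules may reach the tube. Different regions and converted strands are separate templates, so one assay can miss a patient whom the other detects.

This colleague is loading 80 ng of tumor-rich DNA per reaction. At about 3.3 pg per haploid genome, that corresponds to roughly 24,000 copies. Even allowing generously for conversion damage, a methylated tumor supplies plenty of templates to either assay. Because the region is methylated as a block, both should give the same answer. His plan is sound, and he can proceed in the ordinary way.

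1. He should use the chosen assay on every tumor, keeping the planned DNA input.

2. Each run should include methylated, unmethylated and no-template controls, along with a check that bisulfite conversion was complete.

3. A methylation-independent reference reaction should confirm that each specimen contains enough amplifiable DNA. A specimen that fails should be repeated or recorded as unevaluable.

4. He should apply the validated cutoff and record one result for the island in each tumor.

5. He should report the number positive divided by the number evaluable, with a binomial confidence interval and no upward adjustment for the unused assay.

The second assay can stay in reserve for ambiguous results. Running it throughout would consume DNA and add opportunities for false positives while finding few additional tumors. The plan is approved as submitted.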